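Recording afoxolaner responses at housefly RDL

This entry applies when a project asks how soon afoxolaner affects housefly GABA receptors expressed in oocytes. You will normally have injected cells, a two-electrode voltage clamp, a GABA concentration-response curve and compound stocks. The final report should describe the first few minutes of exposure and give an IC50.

Allow for an initial increase, because allosteric antagonists can potentiate before blocking. With low GABA, lotilaner takes previously unexposed Drosophila RDL to around 130% of control on the first pulse and around 70% thereafter. Whether other drugs and species behave alike needs testing.

1. Set GABA at EC10 or below, so that increases are visible and desensitization stays small.
2. Select a never-exposed oocyte, since first contact happens only once.
3. Deliver five 30-second GABA pulses, one per minute, to confirm stability.
4. Continue with two to five pulses of drug and GABA together. Drug arriving early could conceal an overshoot.
5. Calculate 100 × test / last control for each peak and each end-of-pulse current. Never pool successive pulses, because opposite effects can cancel.
6. Check for artifacts in fresh cells. Fipronil should reduce the first response, and an inactive enantiomer of verified purity should change it by no more than about 10%.
7. Obtain the IC50 from other cells, using about 75 seconds of preincubation per concentration and GABA near EC50. This measures established block and cannot predict the first response.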